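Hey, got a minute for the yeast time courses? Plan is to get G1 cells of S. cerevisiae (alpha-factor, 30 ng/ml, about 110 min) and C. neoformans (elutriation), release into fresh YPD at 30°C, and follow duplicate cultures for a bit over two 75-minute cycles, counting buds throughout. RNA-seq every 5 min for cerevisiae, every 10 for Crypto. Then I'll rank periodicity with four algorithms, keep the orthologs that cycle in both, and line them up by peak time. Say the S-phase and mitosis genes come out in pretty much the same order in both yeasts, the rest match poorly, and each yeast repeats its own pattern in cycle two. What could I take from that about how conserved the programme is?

The two yeasts are synchronised differently, so I'd ask whether alpha-factor could be creating the mismatch. It induces mating genes and lets cells grow during arrest, which can distort the first G1 after release. But that response fades within a few tens of minutes of washout. To explain your result, it would have to reorder many genes and then impose the same order again 75 minutes later. Each yeast repeats its pattern in cycle two, so you're looking at its own cycling programme. Nor would different synchronisation methods manufacture agreement among the S-phase and mitosis genes.

With budding to align the cycles, your sampling is enough to compare broad order, treating Crypto peaks within about ten minutes as ties.

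I'd conclude that the programme is partly conserved. Among orthologs that cycle in both species under these conditions, the DNA replication and mitosis genes have kept their temporal order since these distant lineages split, while the timing of the rest has substantially diverged.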